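Dear student,

The protein PAI-1 is kept cold in 250 mM ammonium sulfate to preserve it. Challenge it with copper in that same solution and it seems resistant, possibly because the salt steadies the protein or weakens copper binding. The sensible practice is to lower the salt just before the test.

People putting DNA into wall-free cells of Ilyonectria fungi have a related difficulty. Their buffer needs plenty of sugar to keep the cells from bursting, yet the customary sorbitol yields almost no transformants, whereas mannitol works. Nobody knows why.

These cases need not share a mechanism. In each, though, a bulk ingredient adopted for a good reason decides an outcome it was never meant to touch. That brings me to your project.

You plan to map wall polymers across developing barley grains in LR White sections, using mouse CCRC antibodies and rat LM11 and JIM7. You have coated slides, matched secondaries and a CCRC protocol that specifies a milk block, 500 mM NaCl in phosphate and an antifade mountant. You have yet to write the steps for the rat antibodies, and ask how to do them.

Copying that protocol would carry its salt into a different job, just as storage buffer gets carried into the copper test. In Arabidopsis, this concentration can make LM and JIM antibodies bind inconsistently, probably by weakening attachment to the glycan. The evidence is slight, and for barley it is only a suspicion, but you could mistake poor labelling for scarce xylan or pectin.

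As with PAI-1, change the amount, since no substitute ingredient is called for. Make 10 mM potassium phosphate, pH 7.2, with 500 mM NaCl for CCRC slides and with 100 mM for the rat antibodies' washes and secondary dilution. First try LM11 and JIM7 on adjacent sections in both buffers, including positive tissue and no-primary controls. Stronger specific signal at 100 mM would implicate salt. Suspect the antibodies themselves if the positive tissue is faint in both.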